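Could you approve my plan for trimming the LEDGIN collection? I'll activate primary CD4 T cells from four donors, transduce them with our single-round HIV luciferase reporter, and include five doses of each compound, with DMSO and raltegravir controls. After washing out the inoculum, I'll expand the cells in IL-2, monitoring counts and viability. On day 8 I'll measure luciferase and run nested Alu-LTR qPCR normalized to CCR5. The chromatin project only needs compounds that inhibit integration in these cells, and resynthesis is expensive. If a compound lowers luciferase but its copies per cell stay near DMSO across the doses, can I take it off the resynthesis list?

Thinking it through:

Dropping a compound requires that unchanged copies on day 8 mean unchanged integration in the first couple of days. Lower luciferase with normal copies is certainly plausible, because LEDGINs can redirect integration to less active sites. The question is whether a real inhibitor could look the same.

Unintegrated DNA could pad the PCR signal, but expansion dilutes it and raltegravir will reveal that background. Redirected proviruses may lie farther from Alu elements, but that should lower detection and make you keep a compound. Effects on virion maturation are irrelevant when you treat only the target cells in a single round.

What remains is the week of growth. Copies per cell reflect both how many proviruses formed and how well their host cells multiplied. Single-round reporters can still express Vpr, Tat and other viral proteins, and activated primary T cells expressing them may arrest or die. The DMSO culture could therefore lose many of its proviruses, while a LEDGIN culture starts with fewer, quieter ones and retains them. For illustration, DMSO could fall from ten copies per hundred cells to four while a treated culture holds at four. You would see lower luciferase and equal copies despite substantial inhibition.

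Bulk counts and viability could miss this, because untransduced cells dominate the expansion. Raltegravir would still look convincing, since it blocks integration without comparable retargeting. The dose series helps, as strong inhibition should eventually show, but silencing and inhibition increase together and could offset each other over a modest range.

I would not approve removal on day 8 data alone. I consider masking a credible risk, with its size depending on what your vector expresses, and it would be small for a minimal vector encoding only luciferase. Take an aliquot at about 48 hours for the same qPCR, with raltegravir defining background, and drop a compound only if its copies stay near DMSO then as well.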